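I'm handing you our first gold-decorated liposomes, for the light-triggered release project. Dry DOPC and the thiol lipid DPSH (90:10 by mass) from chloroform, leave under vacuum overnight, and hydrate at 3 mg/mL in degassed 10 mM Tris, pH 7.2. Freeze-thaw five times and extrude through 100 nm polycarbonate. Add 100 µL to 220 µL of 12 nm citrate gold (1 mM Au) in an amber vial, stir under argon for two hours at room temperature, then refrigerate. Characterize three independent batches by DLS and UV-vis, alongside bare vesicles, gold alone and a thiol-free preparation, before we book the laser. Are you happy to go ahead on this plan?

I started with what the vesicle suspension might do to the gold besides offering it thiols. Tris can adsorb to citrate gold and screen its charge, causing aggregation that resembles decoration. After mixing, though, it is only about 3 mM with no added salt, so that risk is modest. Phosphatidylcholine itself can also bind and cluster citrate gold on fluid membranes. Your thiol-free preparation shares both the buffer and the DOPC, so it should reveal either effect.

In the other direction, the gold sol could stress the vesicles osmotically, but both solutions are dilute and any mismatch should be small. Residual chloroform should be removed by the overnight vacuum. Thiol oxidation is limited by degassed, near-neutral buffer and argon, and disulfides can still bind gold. I then asked what DPSH brings to the surface besides sulfur. Its headgroup contains an anionic phosphate without the choline that balances it in DOPC, so at a tenth of the lipid it should make the vesicles distinctly negative. Citrate gold is negative as well, and such dilute buffer screens the repulsion poorly. Since Au–S bonds form only on contact, the likely product is free gold beside mostly bare vesicles. Longer stirring would not lower that barrier, and more DPSH would raise it. Your characterization might reveal the failure, but only after we had made three batches.

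I would therefore change the lipid film before starting, to roughly 65:25:10 DOPC, DOTAP and DPSH by mass, so that the cationic DOTAP draws the gold into contact. DOTAP can hold gold by itself, so it belongs in the thiol-free control too. Once the zeta potential in 10 mM Tris reads positive, I would mix and stir for two hours as written.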